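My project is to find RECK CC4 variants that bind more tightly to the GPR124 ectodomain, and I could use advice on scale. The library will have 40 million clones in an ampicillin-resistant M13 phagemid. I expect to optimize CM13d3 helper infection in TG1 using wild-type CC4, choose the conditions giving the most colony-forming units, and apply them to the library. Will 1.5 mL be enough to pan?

It will be enough if you change how you make the phage. Wild-type CC4 will look fine in your optimization, but the randomized pool will come out several logs lower after the same superinfection, leaving few copies of any improved binder.

Use TG1 without helper to construct the library, and isolate the pooled DNA. Then electroporate it into DH5alpha with CM13d3 already established in the cells. This restores yields to around 10^10 to 10^11 colony-forming units per mL. Spend your optimization time on transformation efficiency, because you need 120 million transformants to carry over about 95% of 40 million equally frequent clones.

Once the cells have recovered, culture them overnight in a non-baffled flask at 32°C, using 50 µg/mL ampicillin and 70 µg/mL kanamycin. Pellet them and titer the library supernatant on TG1 with ampicillin. Your 1.5 mL should contain roughly 400 to 4,000 copies per clone.

Buffer it, block it and pan on GPR124. Recover the binders in TG1, and electroporate their purified plasmids into the same helper-bearing DH5alpha for round two.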